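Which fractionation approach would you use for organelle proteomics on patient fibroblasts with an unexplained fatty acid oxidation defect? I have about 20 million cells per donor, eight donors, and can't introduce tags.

I'd use differential centrifugation profiling with label-free DIA, along the lines of Dynamic Organellar Maps. It needs no tags, suits your cell numbers and is more reproducible across eight donors than gradients. It also retains both mitochondria and peroxisomes, either of which could be responsible. With gentle lysis and finely stepped spins it can tell them apart, probably because the larger mitochondria pellet earlier.

Save 5% of each sample for a whole-cell proteome first, since loss of an enzyme or its partners may give you the answer. Break the fresh cells in about 1 mL of cold isotonic sucrose buffer, ideally with a ball-bearing homogeniser, aiming for 80% breakage. Clear nuclei at 1,000 g for 10 minutes, then pellet at roughly 3,000 g for 10, 5,500 g for 15, 12,000 g for 20, 24,000 g for 20 and 80,000 g for 30 minutes. Keep the final supernatant, where proteins that fail import may appear.

Practise on control fibroblasts to see whether 10 million cells gives enough in every pellet, which would allow duplicates. Separation varies between labs and cell types, so check that mitochondrial and peroxisomal markers resolve, adding spins if needed. Include ER and lysosomal markers, which can track peroxisomes and mitochondria respectively. Match passage and confluence, and include controls in every batch. Compare candidates with their own organelle's markers, because diseased mitochondria may sediment differently.

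If yields are poor, collect just heavy, light and cytosolic fractions, though this may blur the two organelles. Anti-TOM22 magnetic beads are better if acylcarnitines already point firmly to mitochondria. An iodixanol gradient is a possible follow-up for raised very long chain fatty acids, but needs more cells and may not separate peroxisomes from mitochondria any better. Normal profiles won't exclude a catalytically dead enzyme, so pair this with sequencing and flux assays.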